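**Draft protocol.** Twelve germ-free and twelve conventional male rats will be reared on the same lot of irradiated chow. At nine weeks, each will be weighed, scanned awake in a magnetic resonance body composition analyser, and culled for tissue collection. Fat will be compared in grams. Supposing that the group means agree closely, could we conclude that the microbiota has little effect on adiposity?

**Comments.** Reviewers often ask whether sterilising the food creates a dietary difference, but both groups will eat the same lot.

My concern is that one constituent is inferred from a bulk signal, in bodies that differ in other ways. Whatever mimics that constituent is added to it. Cell biologists face this when they call everything in a detergent pellet aggregated protein, although sonication would disperse some of it.

Germ-free rats have greatly enlarged caeca. In germ-free mice, EchoMRI treats caecal contents as fat to a very uneven degree. That is grounds only for suspicion in rats, but matching means could conceal leaner germ-free animals, so the conclusion would be unsafe.

Subtracting caecal weight from body weight cannot correct a fat reading, and rescanning after removal creates a fresh artefact in conventional mice. Please amend the protocol as follows.

1. Name dissected depot mass as the primary outcome.
2. Have one person remove and weigh each full caecum.
3. Have another, blind to group and caecal size, weigh interscapular brown, inguinal and visceral fat within predefined boundaries.
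4. Plot scanned fat against total depot mass. Caecal interference should appear as higher or more scattered germ-free readings at a given depot mass.
5. Base any claim of similar adiposity on the depots.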